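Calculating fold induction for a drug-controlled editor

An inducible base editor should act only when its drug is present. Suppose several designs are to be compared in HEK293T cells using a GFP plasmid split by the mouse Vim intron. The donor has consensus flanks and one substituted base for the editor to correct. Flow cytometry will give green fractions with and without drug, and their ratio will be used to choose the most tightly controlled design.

The ratio requires a reporter that is dark until edited. This plasmid fluoresces with any single donor substitution, so even a tightly controlled editor would look leaky.

Change both donor bases, choosing a pair that one edit converts to a tolerated single mutant. Clone that product too, and transfect each without editor, since darkness is not established for every double mutant. Keep a pair whose starting state matches marker-only cells and whose product is bright. Then rank the editors by fold induction on that double mutant.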